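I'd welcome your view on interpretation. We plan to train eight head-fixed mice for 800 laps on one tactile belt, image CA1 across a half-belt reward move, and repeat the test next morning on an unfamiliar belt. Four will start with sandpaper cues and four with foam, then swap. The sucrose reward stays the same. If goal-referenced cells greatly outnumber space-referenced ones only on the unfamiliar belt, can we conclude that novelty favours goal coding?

A reviewer's first thought will be that one set of textures makes poorer landmarks, but swapping the materials between mice covers that. What the swap leaves untouched is that every subject meets the unfamiliar condition after mastering the other. When two attributes always arrive together, a difference could belong to either. These two also predict different futures, because unfamiliarity passes and a place in the sequence does not.

For all eight mice, the morning belt is both novel and their second environment with this task. You could conclude that goal referencing is greater there, but calling it a novelty response might present a continuing change as a fleeting one.

In fact, CA1 can become mostly goal-referenced on a second belt and keep that bias once it is as well practised as the first. Support for this is limited, and in virtual reality spatial coding can persist with only a modest gain in goal coding. Nobody knows why labs differ, so find out what your mice do.

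Keep your initial test ahead of any contact with the second belt. After the novel session, train there with a fixed reward to 800 laps, and test again with about 100 laps before and 100 after the move. Add mice that take all three tests on their original belt, since time and repeated moves could also shift the balance. Claim novelty if the switched mice recover toward their own baselines. If they stay biased while the controls hold steady, report support for a history effect, and don't pool the two belts as familiar.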